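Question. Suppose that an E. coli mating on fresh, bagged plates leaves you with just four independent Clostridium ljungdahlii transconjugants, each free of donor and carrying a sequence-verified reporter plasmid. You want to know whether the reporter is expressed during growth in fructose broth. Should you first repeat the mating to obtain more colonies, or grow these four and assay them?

Model answer. These cells were mated in moist conditions, and free liquid probably hinders any transfer that needs partners to remain touching. In this species, wet plates give fewer transconjugants than a small volume dried onto aged agar, so moisture may well have cost some colonies.

That loss matters only if the answer depends on how many cells receive the plasmid. Expression is measured in the descendants of cells that already have it, and four independent, verified clones provide adequate replication. A more productive mating would supply more of the same strain.

Assay the four. Grow them in fructose broth, sample at matched densities, and compare their signals with that of a reporter-free control.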